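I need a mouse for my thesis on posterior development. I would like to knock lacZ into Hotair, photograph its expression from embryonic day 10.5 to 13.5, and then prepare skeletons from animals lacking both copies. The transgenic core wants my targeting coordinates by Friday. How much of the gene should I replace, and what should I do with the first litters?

My instinct is to remove everything and let the promoter drive lacZ. At Hotair, though, the 2.3 kb replacement from exon 1 keeps the upstream sequence and still fails as a reporter, while giving the tail phenotype. My own version might work, but I needn't gamble a thesis on it.

The design that does both jobs replaces 0.43 kb starting in exon 2 and leaves exon 1 and intron 1 intact. I will reproduce all of it, including the lacZ junction, since I can't say which feature matters.

My first heterozygous embryos will be collected around day 12.5. They will share a staining run with wild-type littermates and a reliable lacZ strain, while siblings go for Hotair in situ hybridization. I expect matching signal in the tail bud and genital tubercle. I will repeat that comparison as I add each age. Major adult organs don't stain in this design, so I won't screen with them. Homozygotes should show the same vertebral change as the large deletion.

The core gets the exon 2 coordinates on Friday.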